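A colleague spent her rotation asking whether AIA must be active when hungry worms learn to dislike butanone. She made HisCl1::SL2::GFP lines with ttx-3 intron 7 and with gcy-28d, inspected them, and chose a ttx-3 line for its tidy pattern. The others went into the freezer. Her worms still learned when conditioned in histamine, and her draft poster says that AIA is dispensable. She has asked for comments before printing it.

A worm can learn normally with a contributing neuron silenced, probably because other neurons make up for it. Her result therefore cannot exclude AIA. The frozen gcy-28d lines may be more informative, since they can silence AIA along with possible partners. I recommend the following work.

1. Thaw them and record the fraction of animals expressing in every labeled neuron. Patterns from this promoter differ greatly between transgenes. Choose a line with dependable AIA expression and the additional cells.

2. Condition food-deprived animals for 90 minutes in buffer with or without 1 mM butanone, crossed with or without 10 mM histamine. Wash three times and use histamine-free assay plates. Look for an odor-by-histamine interaction by two-way ANOVA, requiring intact learning without histamine and intact attraction after histamine alone.

3. If learning fails, knock down HisCl1 in AIA by injecting equal concentrations of sense and antisense plasmids under the long ins-1 promoter. Her conclusion should rest on this experiment: does learning come back on histamine once AIA is spared? Spare AVF separately with unc-4 for comparison.

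4. Direct both promoters against GFP to see whether knockdown stays in the intended cells, because double-stranded RNA can travel. ASI is faint and hard to judge, and ins-1 may affect it too.

5. Retest her original line beside a short ins-1 line, singly and together. Any combination that impairs learning without histamine cannot be interpreted.

6. Try gcy-28d::unc-103(gf) as a chronic cross-check. A defect would say nothing about timing and could involve unseen expression elsewhere.

If sparing AIA rescues learning, the poster should say that a circuit including AIA is needed during conditioning. It should add that the partners are unidentified, that weaker silencing by the tidy driver remains possible, and that the claim does not extend to other odors or appetitive learning.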